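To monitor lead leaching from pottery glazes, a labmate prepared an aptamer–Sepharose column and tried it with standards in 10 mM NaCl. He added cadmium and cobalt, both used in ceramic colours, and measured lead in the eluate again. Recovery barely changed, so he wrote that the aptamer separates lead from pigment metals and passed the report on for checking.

That conclusion does not follow. In weak sodium chloride, DNA sorbents catch divalent metals regardless of sequence, so cadmium and cobalt may be accompanying the lead. He should suppress this binding by conditioning and loading in 5 mM MgCl₂ at pH 6.0, then washing with 5 mL of it, all at 4 °C. He also needs a parallel poly-T column and measurements of all three metals in every fraction. A working aptamer should return roughly four-fifths of the lead with little cadmium or cobalt, while poly-T returns about a tenth.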